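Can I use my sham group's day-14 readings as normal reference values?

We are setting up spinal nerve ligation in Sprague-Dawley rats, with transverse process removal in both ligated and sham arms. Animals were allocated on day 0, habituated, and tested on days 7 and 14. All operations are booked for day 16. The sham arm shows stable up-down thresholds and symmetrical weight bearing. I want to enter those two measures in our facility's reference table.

Yes, you can use them as they are.

The time to doubt normal-looking sham readings is after the operation. Two weeks after nerve exposure with bone removal, a rat may withdraw at its usual force and stand evenly, yet react excessively to stronger forces on the operated side. Laboratories disagree about this, so people in that position should check their own animals. They would grade response intensity well above threshold and compare the change in area under that curve with the change in naive rats.

Your day 14 is counted from allocation, and nobody operates until day 16. These rats are therefore still surgically naive, and "sham" is only the name of their future treatment. No surgical injury exists to leave lingering hyperalgesia, so your table needs no additional test of recovery.

Summarize the thresholds and weight distribution in the ordinary way, with the rat as the unit of analysis. Give the group size and spread, record sex, age, strain and testing conditions, and label the values as preoperative.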